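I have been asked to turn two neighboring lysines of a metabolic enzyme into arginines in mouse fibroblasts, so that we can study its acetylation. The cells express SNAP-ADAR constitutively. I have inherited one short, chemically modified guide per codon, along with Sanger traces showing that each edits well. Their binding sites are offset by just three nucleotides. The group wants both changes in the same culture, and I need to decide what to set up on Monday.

An edit stays in the RNA whether or not the guide is still there. These short guides appear to bind briefly and leave, so a transcript edited at one lysine codon should be available for the other. Resistance to nucleases does not mean lasting occupancy. Spacing out the deliveries or ordering a dual-site guide would therefore address a problem I probably do not have.

On Monday I will put both existing guides into one transfection mix, each at its validated dose. For comparison, I will pair each with a non-overlapping guide that also recruits SNAP-ADAR, keeping the total dose equal. Before reverse transcription, I will sequester leftover guides with complementary DNA. Then I will calculate G/(A+G) from the peak heights at each site.

If the yields match, I keep the mixture. If they fall only with the overlapping partner, I will try staggering or redesign. If any partner pulls them below the inherited values, I will suspect limiting enzyme or delivery and titrate the dose. The evidence for brief binding is indirect and comes from human cells, so my fibroblasts need these controls.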